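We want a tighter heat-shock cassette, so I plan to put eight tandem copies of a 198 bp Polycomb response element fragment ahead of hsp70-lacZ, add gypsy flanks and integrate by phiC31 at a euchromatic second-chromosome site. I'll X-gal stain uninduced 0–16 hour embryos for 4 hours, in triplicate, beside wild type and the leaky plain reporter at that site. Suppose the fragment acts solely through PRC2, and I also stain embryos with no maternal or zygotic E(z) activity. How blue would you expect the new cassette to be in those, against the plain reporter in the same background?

E(z) is the catalytic subunit of PRC2, so removing both maternal and zygotic activity leaves no early supply to establish H3K27 methylation. On your assumption, the fragment then has no way to repress. These embryos are badly mispatterned but develop far enough to stain, and comparing both reporters in that background accounts for the general effects of the mutation.

One concern is that eight tandem copies might silence the reporter simply by being repetitive, which would persist without E(z). Repeat-induced silencing in flies is mainly associated with arrays of whole transgenes spanning tens of kilobases, and is helped by nearby heterochromatin. Yours is about 1.6 kb, upstream of a single reporter at a euchromatic site. Ordinary multimerised binding sites and enhancers work well in such constructs, so I would not expect enough repeat silencing to keep these embryos pale.

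The gypsy flanks are the other difference from the plain reporter, and they work without PRC2. They could reduce any leak driven by neighbouring enhancers, or raise expression by shielding against local repression. They do not shut off the hsp70 promoter's own basal activity, though. They would erase the staining only if nearly all the leak came from outside enhancers, and nothing you describe points to that. A modest change in intensity or pattern is more likely, and a four-hour X-gal stain resolves such differences poorly. A gypsy-flanked reporter without the fragment would settle any mismatch you see.

I would expect the new cassette to be about as blue as the plain reporter in embryos lacking E(z) activity, with both clearly above the non-transgenic background. Its extra tightness should appear in normal embryos and be lost in the mutants. This means a return to the ordinary uninduced leak, well short of heat-shock staining, and is best judged between embryos of similar age.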